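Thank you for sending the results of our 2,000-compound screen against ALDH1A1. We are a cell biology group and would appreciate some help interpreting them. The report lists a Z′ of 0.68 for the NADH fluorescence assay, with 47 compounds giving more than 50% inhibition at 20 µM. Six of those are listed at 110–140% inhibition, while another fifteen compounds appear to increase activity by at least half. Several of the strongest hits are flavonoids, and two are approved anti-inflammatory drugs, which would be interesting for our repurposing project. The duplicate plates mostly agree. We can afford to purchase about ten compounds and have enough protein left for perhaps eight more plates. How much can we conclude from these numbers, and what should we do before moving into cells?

You have a sound screen and a list of candidates, but no confirmed inhibitors yet. A Z′ of 0.68 is good and a 2.4% hit rate is plausible. However, Z′ only describes the controls, and compound artefacts reproduce well on duplicate plates.

Inhibition of 110–140% suggests optical interference or a background subtraction problem, and most of the activators are probably fluorescent. Flavonoids can inhibit ALDH1A1, but they also absorb near 340 nm and often aggregate, so I would give them low priority. The two drugs deserve follow-up, although some anti-inflammatories, such as indomethacin, absorb there too.

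Before buying anything, request any raw time courses and look for abnormal starting fluorescence. Also ask for small aliquots of the 47 hits. Use two plates to retest them at 20 µM with and without 0.01% Triton X-100, measuring initial rates. Inhibition that disappears with detergent suggests aggregation. Separately, read each compound in buffer alone and with about 10 µM NADH, which reveals fluorescence and quenching without using protein. If either drug quenches, it may still be a real inhibitor, so judge it by stopping the reaction and measuring product by HPLC or LC-MS. Correcting the fluorescence may not be enough unless the inhibited rate clearly exceeds any drift in those enzyme-free wells.

Then buy about eight survivors as fresh powder, favouring varied structures and including the drugs if they pass. Add NCT-501 as a selective positive control. Spend three plates on duplicate ten-point, threefold dilutions from 100 µM, and one on an independent readout, such as product formation by HPLC. That leaves two for repeats. If aliquots are unavailable, choose from the raw data and run the same checks on your purchases.

Take forward two or three compounds with complete curves, Hill slopes near one and IC50 values ideally below a few micromolar, checking ALDH2 and ALDH1A3 selectivity if possible. In cells, use ALDEFLUOR in a line dominated by ALDH1A1, with DEAB, knockdown and viability controls. For repurposing, first compare each IC50 with the drug's unbound plasma concentration, since many anti-inflammatories are over 99% protein bound and may never reach an inhibitory level in patients.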